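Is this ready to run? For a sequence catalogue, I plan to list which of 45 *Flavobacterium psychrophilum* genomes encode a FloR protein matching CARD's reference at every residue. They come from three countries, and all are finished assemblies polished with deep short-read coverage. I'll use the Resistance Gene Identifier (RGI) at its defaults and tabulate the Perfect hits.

**Reply:** Sequencing errors are the obvious threat to exact matching, but deep polishing makes them a minor concern.

You are also letting a preset score discard candidates unseen, which undercounts whenever the things you want include unusual forms. In this species, a full-length FloR at 99% identity can fall below RGI's bitscore cutoff and be hidden as Loose. A survey of floR carriage would need those hits, judged by identity and coverage, and a second tool.

Your list, though, admits only exact matches. Variants may well be hidden in your run, but none could qualify, so recovering them would change no entry.

Go ahead with the defaults, take the Perfect floR hits, and note the RGI and CARD versions. Head the column "exact match to reference FloR".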